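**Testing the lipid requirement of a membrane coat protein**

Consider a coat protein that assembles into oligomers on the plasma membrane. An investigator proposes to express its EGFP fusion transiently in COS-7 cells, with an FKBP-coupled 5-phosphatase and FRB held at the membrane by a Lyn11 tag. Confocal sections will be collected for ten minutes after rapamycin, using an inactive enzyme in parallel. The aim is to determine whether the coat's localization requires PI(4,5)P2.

Interpretation depends on the state of the cells before treatment. Lyn11-FRB itself decreases membrane localization of at least one protein of this kind in COS-7 cells. The decrease is common to both enzyme groups and vanishes when traces are normalized to their initial values, so each new protein needs a separate check.

The coat protein is first imaged alone and with the anchor, at matched expression, total DNA and time after transfection, without lipid reporters. Mean membrane (M) and cytosolic (C) intensities give

L = 100 × M/(M + C).

These values are compared directly, with free EGFP defining the floor. When L is preserved and well above that floor, the rapamycin experiment measures retention over minutes.

When the anchor lowers L, failure to respond is inconclusive. The investigator should then omit the anchor and co-express constitutively active 5-phosphatase IV for 14 hours. Separate wells must show displacement of a PI(4,5)P2 reporter and retention of a phosphatidylserine reporter. A fall in L relative to both inactive enzyme and coat protein alone should be accepted as support for direct or indirect lipid dependence.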